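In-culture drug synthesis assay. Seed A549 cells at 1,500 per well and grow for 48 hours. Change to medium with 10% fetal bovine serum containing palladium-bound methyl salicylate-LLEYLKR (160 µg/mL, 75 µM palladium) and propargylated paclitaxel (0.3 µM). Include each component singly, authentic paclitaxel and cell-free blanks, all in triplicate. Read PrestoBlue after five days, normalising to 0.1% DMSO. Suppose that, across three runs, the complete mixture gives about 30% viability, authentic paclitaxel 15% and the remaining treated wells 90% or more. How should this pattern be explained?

PrestoBlue reports the reducing activity of living cells, so a low signal after five days reflects death, growth arrest or both. The propargyl group masks paclitaxel's activity, and palladium can remove it.

Palladium at 75 µM could conceivably harm cells over this period. However, the catalyst-only wells receive the same dose for the same time in the same medium and retain at least 90% viability. The prodrug alone is similarly tolerated. Independent effects of the two would leave roughly 80% viability or more, far above the observed 30%, so catalyst toxicity does not explain the loss. Cell-free blanks account for direct effects on the dye.

The mixture approaches authentic paclitaxel without matching it, as expected if release is gradual or incomplete. Because the dose response is nonlinear, these viabilities cannot be converted into a chemical yield.

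The pattern is best explained by the palladium peptide uncaging the prodrug in serum-containing culture, releasing enough active paclitaxel to reduce viability by about 70%.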